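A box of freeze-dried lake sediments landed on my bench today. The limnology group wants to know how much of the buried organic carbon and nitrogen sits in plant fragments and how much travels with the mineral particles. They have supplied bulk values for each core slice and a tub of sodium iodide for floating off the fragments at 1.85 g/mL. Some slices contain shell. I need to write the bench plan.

Dry the heavy fraction unwashed and weigh it with its salt. That goes at the top of my plan, because the usual rinsing could remove the very carbon I'm measuring. Iodide solution leaves the particles saturated with sodium, and organic matter is mobilised once water dilutes it. In topsoil, three washes can cost about a tenth of total carbon, and no extra centrifuging brings dissolved material back.

The evidence for lake mud is thin, so I'll wash a few spare replicates and compare their recovery with the unwashed ones.

1. Since reagent will stay in the samples, I'll first analyse the powder and confirm that it holds no C or N.
2. I'll record starting dry masses, use iodide throughout and calibrate the sonication in it. The floating fragments will be rinsed normally.
3. After the last spin, I'll remove as much liquid as possible. Each pellet goes into a tared dish, along with any water used to move it, and dries at about 50 °C to constant mass.
4. I'll weigh the whole cake and grind it completely so that the salt is evenly mixed. It must live in a desiccator, as iodide takes up moisture.
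5. Shell means carbonate, so I'll acid-fumigate weighed subsamples for organic C. That needs the fume hood because iodine may be released.
6. I'll agree halogen trapping with the operator, since I don't know how much the salt will wear the analyser.
7. For each element, the pool per kilogram of sediment is measured concentration × cake mass / starting dry mass. Both concentration and cake mass include salt, so its effect cancels.
8. Recovery is 100 × summed pools / bulk content. Nitrogen over 100% would suggest contamination. With iodide, up to half the nitrogen may go unrecovered even without washing, so I'll report its distribution cautiously.

Anyone needing salt-free material can have a separately washed portion.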